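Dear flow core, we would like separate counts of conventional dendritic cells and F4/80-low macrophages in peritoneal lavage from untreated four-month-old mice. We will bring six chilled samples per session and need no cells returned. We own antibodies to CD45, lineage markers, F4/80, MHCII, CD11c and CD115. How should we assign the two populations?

Your list leaves one marker to make the final distinction, and markers thought exclusive often have other owners in a particular setting. Primers meant for one diatom genus, for example, also amplify a different genus in Arctic seawater, exaggerating species counts.

For you that marker is CD115. Among F4/80-low MHCII+ cells, those bearing both CD115 and CD11c include apparent dendritic cells, which would be miscounted as macrophages.

Please order an antibody to RELMα, since CD64 and CD206 won't separate this mixture. Stain surfaces cold, then fix and permeabilise for RELMα, bringing a matched control without it. We will count CD115-only cells as macrophages and CD11c-only cells as dendritic cells, then divide each mouse's double positives into RELMα-positive macrophages and RELMα-negative dendritic cells.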